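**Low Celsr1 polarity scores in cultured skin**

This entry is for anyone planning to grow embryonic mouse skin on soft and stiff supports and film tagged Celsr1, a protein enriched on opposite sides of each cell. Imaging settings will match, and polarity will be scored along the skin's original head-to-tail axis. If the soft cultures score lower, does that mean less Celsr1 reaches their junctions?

Most people would first try boosting Celsr1 expression. However, the score is amplitude times cos(2δ), so a misalignment δ of 30° alone halves it. Alignment exaggerates the myosin polarity gap between normal and twist mutant Drosophila in the early germband, with results differing by lab. Whether skin does likewise is unsettled, but if so, you would be treating a shortage that might not exist.

Extract each cell's period-2 Fourier amplitude and angle from its perimeter intensity. Compare amplitude, its rate of change and absolute misalignment between cultures. Pursue recruitment if amplitude or rate differs, and report alignment separately.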